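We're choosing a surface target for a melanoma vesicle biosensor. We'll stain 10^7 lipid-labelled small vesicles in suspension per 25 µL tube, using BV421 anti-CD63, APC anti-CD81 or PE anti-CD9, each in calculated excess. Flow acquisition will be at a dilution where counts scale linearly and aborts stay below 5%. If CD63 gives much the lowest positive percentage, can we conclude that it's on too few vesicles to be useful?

The usual fear is that several vesicles will be read as one, but your linear counts and low abort rate address that.

I'm more concerned that you are ranking different targets in one small reaction, with only arithmetic to say that each is fully labelled. A surplus of probe molecules doesn't guarantee that every target-bearing particle becomes detectable. If one target is more sensitive to reaction conditions than the others, the ranking partly reflects ease of staining.

In your system the handicapped target is CD63, so you could discard a good sensor target on the strength of an undercount. With 10^7 vesicles and 10 µg/mL antibody, expect 25 µL to give roughly a quarter of the CD63 percentage that 100 µL gives, while CD81 and CD9 hold steady. Nobody knows why, and doubling the antibody concentration may do little.

Rank the markers only after optimising each separately. Start CD63 at 10 µg/mL in 100 µL, CD81 at 5 µg/mL in 25 µL and CD9 at 2.5 µg/mL in 25 µL. For each, cross 2.5–20 µg/mL with inputs from 2.5 × 10^6 to 10^7 at both volumes, gating on an isotype at every concentration. Use conditions where the percentage no longer climbs with extra antibody, extra volume or fewer vesicles. If CD63 is still climbing at the edge of that grid, treat its value as a minimum and keep it on your shortlist.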